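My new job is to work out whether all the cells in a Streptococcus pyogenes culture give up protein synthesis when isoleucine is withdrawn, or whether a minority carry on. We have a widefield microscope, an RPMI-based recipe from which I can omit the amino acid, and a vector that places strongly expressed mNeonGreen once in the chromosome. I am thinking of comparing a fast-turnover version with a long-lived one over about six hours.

The tempting pair is ASV for turnover and LDD for stability, and both choices could mislead me. There is an S. pyogenes strain in which ASV makes single-copy mNeonGreen practically invisible at ordinary exposures near 300 ms. LDD cells are easy to see there, but stop translation and the culture sheds about half its fluorescence in three hours. My reference would fade just when I needed it.

So the species' tag ending in LDD becomes my reporter, and plain mNeonGreen, which drops by only a sixth or so, becomes the reference.

Will a starved cell fade and still be measurable? I can't assume so from bulk behaviour. First I'll take both strains and a promoterless one, all spectinomycin-sensitive, to OD620 0.2. Each gets 100 µg/mL spectinomycin or water, with cell brightness measured then and in fresh samples three hours afterwards. A pass means blocked LDD cells near half strength and clear of background, with blocked untagged cells hardly altered. One trial withdrawal comes next.

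If the signal is merely weak, I'll lengthen the exposure and repeat. I'm cloning LDD and untagged versions this week.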